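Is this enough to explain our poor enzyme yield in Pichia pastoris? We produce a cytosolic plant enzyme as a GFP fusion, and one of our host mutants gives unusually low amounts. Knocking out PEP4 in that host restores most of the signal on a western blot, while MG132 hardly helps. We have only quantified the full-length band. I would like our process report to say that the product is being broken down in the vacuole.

Locate the recovered enzyme before naming the vacuole. Even strong rescue might reflect altered nutrient signaling, although that mechanism is unproven, including in Pichia. Image both hosts, with and without PEP4, using CMAC to mark vacuoles. In the mutant retaining Pep4, look for luminal fluorescence and free GFP near 27 kDa. Also compare band mobility with and without phosphatase, since reduced phosphorylation after the knockout suggests an upstream effect. Vacuolar accumulation plus Pep4-dependent GFP release supports your claim. If recovery is cytoplasmic, report the improved yield and leave the degradation site unresolved.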